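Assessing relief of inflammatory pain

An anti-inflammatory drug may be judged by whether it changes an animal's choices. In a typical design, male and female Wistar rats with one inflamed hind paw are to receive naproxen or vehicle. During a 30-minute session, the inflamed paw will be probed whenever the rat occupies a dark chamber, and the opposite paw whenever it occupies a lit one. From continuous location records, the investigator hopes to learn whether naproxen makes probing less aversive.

The analysis should first establish that vehicle animals of each sex have a response to reduce. In C57BL/6J mice tested with a 1 g filament 11 days after spared nerve injury, males move steadily toward the light, whereas females can lack a detectable increase. This pattern cannot be assumed in rats with inflammation, but it should be checked. Session totals could conceal it, and a pooled comparison could understate the drug's effect.

Percent time in light is plotted for each rat in six five-minute intervals, by sex, and the initial values are inspected. Each rat's shift is its sixth value minus its first. A sex is eligible for treatment comparison when the confidence interval for its mean vehicle shift lies above zero. Naproxen's effect is then the difference between the mean drug and vehicle shifts, given with a confidence interval. This is a practical summary, with no established superiority as an index of aversion.

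Group sizes should come from a rat pilot, since small groups can miss even a halved shift and the male mouse figure of roughly 15 points may not transfer. Sex differences are tested with the sex-by-interval interaction in a repeated-measures mixed model, which can detect differences that shifts overlook.

The vehicle check shows whether a rise occurs but does not identify its cause. Habituation might create one, and early exploration might hide one. Conclusions about avoidance therefore require unprobed rats of the same sex with the same inflammation. A clearly greater shift in probed rats supports avoidance, and later shifts are measured against these controls.

If no such difference appears, the protocol needs attention. In mice, the first option is a 4 g filament every 10 seconds, preceded by two five-minute confinements per chamber. It works in female mice with inflammatory pain, but a suitable force for rats needs piloting, and stronger probing may also hurt the healthy paw.

The sexes are pooled when both show avoidance against controls and have similar initial preferences, shifts and drug responses. In all other cases, analyze them separately, compare treatments in each eligible sex, and present an ineligible sex's data with the drug effect marked inconclusive.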